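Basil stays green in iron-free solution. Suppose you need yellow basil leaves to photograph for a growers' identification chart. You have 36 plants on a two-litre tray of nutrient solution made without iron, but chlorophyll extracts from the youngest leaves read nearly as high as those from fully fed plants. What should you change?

Most people would add plants to use up leftover iron. That can backfire: in hydroponic Arabidopsis, crowding reduces yellowing, as does diluting manganese and zinc together. Basil may differ, so run a check.

Keep both metals at full strength. Grow replicate iron-free trays at your present density and at 400 ml per plant, each with iron-fed controls and the same renewal schedule. Compare young-leaf chlorophyll after ten days. If both densities stay green, check iron carry-over and the manganese, zinc and sulphate supply. If the sparse trays are yellower, grow your specimens that way.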